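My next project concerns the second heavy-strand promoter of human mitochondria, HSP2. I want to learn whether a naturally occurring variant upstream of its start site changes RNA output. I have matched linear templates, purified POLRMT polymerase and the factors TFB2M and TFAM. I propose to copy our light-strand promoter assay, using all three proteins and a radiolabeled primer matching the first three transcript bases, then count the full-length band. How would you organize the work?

Leave out TFAM, because it inhibits HSP2 in the purified human system, and choose your primer by comparison before testing the variant.

Your current choice is right for the light-strand promoter. There, with purified proteins and one nucleotide supplied, the +1 to +3 trimer works efficiently, the dinucleotide slips or stalls as a dead-end product, and the trimer ending at +4 works badly. That ranking cannot be assumed at HSP2, where an unsuitable primer could leave both templates looking nearly silent.

Using the reference template, run separate 10-minute reactions with equal amounts of labeled primers matching HSP2 positions +1 to +2, +1 to +3 and +2 to +4. Include all four nucleotides. Resolve the products on a denaturing gel without losing free primer. Yield is total primer concentration times the fraction of lane counts in full-length RNA, which is one base shorter for the last primer.

If that band is absent throughout, confirm the start site and test unprimed transcription with a labeled nucleotide. If the primers tie, pick any. If one leads, use it for both templates.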